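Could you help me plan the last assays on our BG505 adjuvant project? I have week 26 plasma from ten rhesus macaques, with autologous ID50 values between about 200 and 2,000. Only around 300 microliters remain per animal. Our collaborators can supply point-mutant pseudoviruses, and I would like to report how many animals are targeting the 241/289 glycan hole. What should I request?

Most people would start with the 289 knock-in, P291S, and count every drop as a hole response. That can overcount, because P291S blocks C3/V4 antibodies too. Evidence on how often this happens is thin, so check your own plasmas.

With your volumes, request the parent, separate S241N, P291S and T465N viruses, a glycan 339 deletion and a 357–360 mutant. Add the 392 deletion if plasma allows. Validate them with known hole antibodies and a broadly neutralizing control. Express each ID50 as a percentage of the parent's and flag anything under 50%, or lower for noisy replicates.

In macaques, expect mostly C3/465 responses, which lose activity against 357–360 and T465N while largely tolerating the other knock-ins. Neither loss is diagnostic alone. T465N also affects some V1 and interface antibodies, and has not been shown to exclude C3/V4.

If 357–360 loss comes with glycan 339/392 dependence and intact S241N titers, favor C3/V4, however completely P291S escapes. Count an animal toward the hole when S241N reduces its titer and the C3/V4 mutants do not, then confirm the footprint to exclude fusion-peptide antibodies. Score mixed responses separately, and leave P291S-only losses unresolved.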